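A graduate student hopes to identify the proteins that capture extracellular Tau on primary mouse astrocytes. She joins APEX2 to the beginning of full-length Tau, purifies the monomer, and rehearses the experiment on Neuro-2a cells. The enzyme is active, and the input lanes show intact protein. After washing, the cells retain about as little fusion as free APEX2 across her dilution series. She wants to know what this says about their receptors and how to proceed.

**1. What is the usual interpretation, and why is it unsafe?**

A flat curve is usually taken to mean that receptors are absent, especially when Tau's heparin-binding repeats are unaltered. However, a large N-terminal partner can itself prevent binding, probably by shielding a nearby region that contacts the membrane.

**2. Which experiment separates these explanations?**

She should build the C-terminal fusion and titrate both orientations and free APEX2 at matched molarities bracketing 200 nM. Cells receive protein for 30 minutes at 4 °C without serum, followed by cold washing and immunoblotting against inputs. She then subtracts the free enzyme signal dose by dose. A rise with only the C-terminal fusion implicates tag placement. Two flat curves call for a test with untagged Tau.

**3. When can the astrocyte search begin?**

It can begin once a fusion binds dose-dependently. She can then label with biotin-phenol and peroxide and seek proteins enriched over free enzyme. She should repeat the check for fibrils or other tags, because support for the C-terminal preference is limited to APEX2 on monomeric Tau.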